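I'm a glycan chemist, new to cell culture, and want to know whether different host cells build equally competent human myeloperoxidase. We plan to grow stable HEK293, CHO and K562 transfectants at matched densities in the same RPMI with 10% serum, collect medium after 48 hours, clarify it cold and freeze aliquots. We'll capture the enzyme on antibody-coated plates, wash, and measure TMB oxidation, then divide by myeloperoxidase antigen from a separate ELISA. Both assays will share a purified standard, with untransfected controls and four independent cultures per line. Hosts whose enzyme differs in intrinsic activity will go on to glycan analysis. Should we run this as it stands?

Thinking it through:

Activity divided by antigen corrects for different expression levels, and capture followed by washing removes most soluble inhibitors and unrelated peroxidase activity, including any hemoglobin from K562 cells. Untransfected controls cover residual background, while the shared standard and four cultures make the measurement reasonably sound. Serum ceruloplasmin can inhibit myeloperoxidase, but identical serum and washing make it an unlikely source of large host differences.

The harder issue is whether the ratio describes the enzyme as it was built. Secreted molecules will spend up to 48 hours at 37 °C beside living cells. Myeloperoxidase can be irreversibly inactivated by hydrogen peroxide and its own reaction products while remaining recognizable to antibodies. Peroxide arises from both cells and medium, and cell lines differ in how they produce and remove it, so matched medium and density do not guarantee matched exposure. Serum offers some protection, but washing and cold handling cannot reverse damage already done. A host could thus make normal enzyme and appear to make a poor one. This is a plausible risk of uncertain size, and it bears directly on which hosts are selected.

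Can the damage be prevented where it occurs? Catalase in the culture would remove peroxide as it forms. It would also consume the peroxide in the TMB reaction, but the planned capture and wash remove it first. Without that protection, the glycan analysis could be spent explaining a difference that arose only after secretion.

The dosing rests on limited experimental evidence. Start near 0.5 µM catalase in complete medium, shielded from light. Replace the medium with fresh catalase at 24 hours, pool both harvests identically, and add 50 nM catalase at collection. The starting dose is not an established optimum, so titrate to one at which activity per antigen has plateaued in all three hosts, and keep parallel cultures without catalase.

The plan should therefore not run as it stands. Condition with catalase, and read any gap that disappears as peroxide exposure. Only hosts that still differ at saturating catalase should go on to glycan analysis.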